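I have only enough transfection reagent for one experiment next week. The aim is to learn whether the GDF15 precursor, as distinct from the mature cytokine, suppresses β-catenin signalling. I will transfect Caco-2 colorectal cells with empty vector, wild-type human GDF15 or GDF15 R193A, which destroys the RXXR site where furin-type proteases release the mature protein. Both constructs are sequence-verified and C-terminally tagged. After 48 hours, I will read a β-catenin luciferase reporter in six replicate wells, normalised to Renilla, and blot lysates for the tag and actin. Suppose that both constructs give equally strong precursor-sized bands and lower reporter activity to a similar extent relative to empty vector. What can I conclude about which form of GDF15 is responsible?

Both constructs produce precursor, so similar suppression would fit an action of the precursor. It would discriminate against the mature cytokine, however, only if the mutant released too little of that form to affect the reporter.

Changing one arginine should greatly reduce furin cleavage, but need not abolish processing. Neighbouring basic residues remain, and other proteases can cut in the same region. Suppose the mutant released a tenth as much mature protein as wild type. Strong overexpression and 48 hours of accumulation in a small volume could still put both above the concentration needed for a maximal response. For example, concentrations of one hundred and ten times the half-maximal level give 99 and 91 per cent responses, which would look alike in six wells.

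The lysate blot would not exclude this. Mature GDF15 is secreted efficiently, while lysates mainly contain precursor awaiting processing or export. Equally strong precursor bands are therefore compatible with either abundant or negligible mature protein in the medium. The established receptor, GFRAL, is largely confined to the hindbrain, which makes a mature-protein effect in Caco-2 less likely, but does not rule out another route.

Endogenous GDF15 is a smaller concern, because it is also present in the empty-vector wells. Differences in transfection efficiency are reasonably covered by Renilla and the matched bands, and the shared tag cannot by itself distinguish the two forms.

The supportable reading is that GDF15 expression lowers reporter activity without needing an intact furin site, while the responsible form remains unidentified. Residual cleavage is quite plausible, though whether it would drive the effect is uncertain. Two additions need no extra transfection reagent: blot the saved medium for mature tagged protein, and treat some of the empty-vector wells with active recombinant mature GDF15 at a generously high dose. If that dose fails to suppress the reporter and exceeds what the mutant releases, the precursor becomes the much stronger candidate.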